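Seeing no change in nitric oxide signal, one might decide that cultured retinal cells ignore red light. Yet the signal that stays flat in fuel-free buffer rises when pyruvate is present, possibly because pyruvate feeds respiration. Simplifying a medium can remove the means to respond.

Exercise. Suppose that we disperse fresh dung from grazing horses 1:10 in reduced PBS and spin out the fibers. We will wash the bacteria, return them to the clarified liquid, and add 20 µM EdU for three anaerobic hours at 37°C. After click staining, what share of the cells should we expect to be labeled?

Solution. These cells must also do costly work in what is mostly buffer, where scarce supplies can hide real ability. The clarified liquid matches the unfueled bath, so suspect very little labeling, which could be mistaken for dormancy.

Mouse fecal bacteria give essentially none in diluted supernatant alone, probably for want of nutrients. Unlike the retinal case, no single restoring ingredient is known, but a 1:1 mixture with reduced BHI labels much like pure broth. For horses, assume no percentage. Test 0, 25, 50, 75 and 100% broth against no-EdU controls, and pick the lowest that labels about as well as pure broth. The resulting fraction will describe replication potential in that medium, rather than replication in the horse.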